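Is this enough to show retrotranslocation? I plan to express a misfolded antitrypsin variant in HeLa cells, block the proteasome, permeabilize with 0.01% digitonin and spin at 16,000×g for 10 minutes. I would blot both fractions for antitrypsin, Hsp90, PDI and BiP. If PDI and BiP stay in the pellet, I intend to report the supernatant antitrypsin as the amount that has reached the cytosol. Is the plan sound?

Not yet. That supernatant can hold small membranes and their cargo even when PDI and BiP appear only in the pellet, because markers cannot report on membranes that lack them. Your band is an upper bound on the free antitrypsin extracted.

Save an aliquot and spin the rest at 100,000×g for 30 minutes at 4°C. Blot equal cell equivalents of all fractions, adding the membrane protein ERGIC-53 to your panel. The cleared supernatant should retain Hsp90 and lack ERGIC-53, PDI and BiP. If appreciable antitrypsin pellets, keep this spin and score only the cleared supernatant.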